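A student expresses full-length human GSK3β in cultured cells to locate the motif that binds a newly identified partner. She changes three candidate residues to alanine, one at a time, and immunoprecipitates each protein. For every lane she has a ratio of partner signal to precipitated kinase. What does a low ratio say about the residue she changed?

Suppose a fraction p of the kinase carries inhibitory S9 phosphorylation and, for simplicity, cannot bind. The remainder binds with strength k, so the ratio is approximately B = k(1 − p).

A substitution can lower B by reducing k or by raising p, so B alone cannot identify a contact. Adding S9A sets p to zero, giving:

B(double) / B(S9A) ≈ k(mutant) / k(wild type).

She should therefore test every candidate on both backgrounds and blot for phospho-S9. A quotient near one, with increased phosphorylation in the single mutant, indicates regulation. A low quotient suggests a lost contact or misfolding.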